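A molecular modeller would naturally assume that magnesium and calcium are compared fairly if their charges are scaled by the same customary factor. Yet that factor can suit magnesium while making calcium bind too weakly, probably because calcium keeps more charge when bound to oxygen. The simulation then shows a false preference.

An enzymologist might likewise give every fungal glutathione transferase its usual partner, glutathione. Some cleave a test compound faster, but others appear inactive, probably because glutathione obstructs the compound's binding site. In both cases, identical treatment rewards the candidates it happens to suit.

Exercise

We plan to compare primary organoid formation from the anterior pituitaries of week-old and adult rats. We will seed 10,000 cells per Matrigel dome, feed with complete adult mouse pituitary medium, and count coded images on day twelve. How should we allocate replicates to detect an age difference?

Solution

Before allocating replicates, notice that two kinds of cell share a recipe developed for one age. Whichever lies further from its preferred conditions will be underrated in every replicate. The medium corresponds to the scaling factor, and the pups possibly to calcium. As with glutathione, a normally helpful additive may hinder.

In mice, complete adult medium suppresses neonatal organoid formation enough to hide a large advantage, perhaps because young cells make some of the factors themselves. In rats this is only a suspicion, so build the test into the replication.

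Make at least three independent preparations per age. Split each between complete medium and supplemented serum-free base containing only RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin at established doses. Compare ages within each medium, and test the age-by-medium interaction, allowing for shared preparations. If the reduced medium raises pup yield and preserves adult yield, use it for the main comparison. Otherwise, omit each factor of the complete recipe in turn, keep those whose removal lowers yield, and test that combination at both ages.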